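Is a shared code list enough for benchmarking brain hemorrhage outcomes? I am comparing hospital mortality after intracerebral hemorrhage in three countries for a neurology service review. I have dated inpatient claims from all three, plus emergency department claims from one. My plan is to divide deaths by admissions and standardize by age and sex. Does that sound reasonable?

Matching codes can still select different populations. A patient who dies soon after arrival may generate an inpatient claim in one country and only an outpatient claim in another. The country capturing more of these deaths is penalized.

Read each country's billing rules and look for unusually few deaths on day zero. If recording is alike, keep your plan.

If only the country with emergency claims omits these patients, count its deaths without admission that list hemorrhage first. Add that count to both its deaths and its admissions. Leave out emergency patients who were transferred or sent home.

If a country without emergency claims omits them, drop all stays beginning and ending on one date, survivors included, in all three countries. Divide the remaining deaths by the remaining stays, accepting that this understates mortality and hides early care.

Present the standardized ratios before and after alignment. Support for this approach comes from myocardial infarction, so its effect in hemorrhage is uncertain. Compare both corrections wherever your data allow.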